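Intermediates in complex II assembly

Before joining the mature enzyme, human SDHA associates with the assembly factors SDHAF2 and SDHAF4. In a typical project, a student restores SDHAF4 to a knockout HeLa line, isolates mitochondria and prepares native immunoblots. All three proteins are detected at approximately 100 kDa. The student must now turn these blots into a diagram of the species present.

Although the masses add up, a three-protein complex is a doubtful choice. Disordered SDHAF4 can raise a complex's apparent mass by half or more, and its self-oligomers can occupy unrelated bands.

Base the diagram on measured migration. Beside the extract, run dilutions of each purified protein and cold, compositionally verified preparations of each candidate complex. Probe complete lanes for every component. A native ladder that resolves into one band in SDS suggests self-association.

Where SDHA–SDHAF4 and the ternary complex run near 150 kDa, read the 100 kDa band as probably SDHA–SDHAF2, with or without free SDHA. Draw SDHAF4 separately as an inferred oligomer. Seek agreement from co-immunoprecipitation in knockout and rescued cells, and measure expression, because a strong rescue construct may itself generate oligomers.

Membrane proteins, particularly small ones, need a further precaution. Their positions move with detergent and lipid, so match both, or mix the standard into the extract, before dismissing a candidate.

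Reported SDHA positions conflict, and this pattern may not be universal. Always establish it with standards on your own gel.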